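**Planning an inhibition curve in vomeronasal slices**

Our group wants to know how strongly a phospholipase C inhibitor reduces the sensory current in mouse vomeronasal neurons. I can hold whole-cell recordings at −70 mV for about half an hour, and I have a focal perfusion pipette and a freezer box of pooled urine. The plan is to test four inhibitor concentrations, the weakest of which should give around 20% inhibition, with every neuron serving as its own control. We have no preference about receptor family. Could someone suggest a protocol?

**Best answer**

Most people would use the urine, since it costs nothing and activates many neurons, but its current is too small for this job. A 1:100 dilution gives only a few picoamperes at −70 mV, so your weakest dose would change it by less than 1 pA, about the size of the noise. Even at −100 mV you should expect only around 15 pA.

Use 17β-estradiol 3,17-disulfate (E1050), which can evoke about 500 pA in responsive cells. Your 20% then becomes 100 pA, and that gain matters more than anything else below.

1. On the recording day, dilute a DMSO stock to 10 nM in extracellular solution. Give every solution the same DMSO content.
2. Patch in the apical layer, which contains the steroid-sensitive V1R neurons. Allow plenty of screening time, because anywhere from about one in ten to fewer than one in a hundred may respond. Calcium imaging may help you find them.
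3. Clamp at −70 mV and begin with focal 5 s pulses. Look for an inward peak at 5–6 s that decays with a time constant of 2–2.5 s.
4. Repeat the pulse in vehicle to determine the recovery interval, rundown and coefficient of variation (CV).
5. Choose n pulses per condition so that CV × √(2/n), the approximate standard error of a small block, stays below 0.07. A CV of 0.10 calls for five.
6. Apply the inhibitor and calculate 1 − I(drug)/I(control) for that neuron, since amplitudes differ between cells by hundreds of picoamperes.
7. Wash out and confirm recovery.

The expected amplitude rests on limited recordings from mice lacking one or both copies of the type 3 InsP3 receptor gene, and the pulse length is only a starting point. Check size and stability with your animals and internal before collecting the curve. Report an apparent IC50, because this measurement does not locate the inhibitor's target.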